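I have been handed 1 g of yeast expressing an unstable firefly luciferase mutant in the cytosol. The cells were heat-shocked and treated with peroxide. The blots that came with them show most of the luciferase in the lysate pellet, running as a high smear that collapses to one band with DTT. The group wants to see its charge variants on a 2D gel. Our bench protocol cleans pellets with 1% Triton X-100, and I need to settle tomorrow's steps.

The wash is the step I should think about. When a misfolded, disulfide-linked protein is anchored in a membrane, Triton can turn its aggregates into larger ones that resist focusing buffer. The likely reason is that transmembrane segments stick together once their lipid is removed. Luciferase, though, is being made in the cytosol and has no membrane anchor. That cause is absent, and the membranes in my pellet are simply contaminants. I will use the usual wash.

1. I will break the cells with glass beads in cold 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF.

2. I will remove unbroken cells at 800 × g for 5 minutes. A harder spin could throw away aggregates with the debris.

3. I will collect the insoluble material at 16,000 × g for 45 minutes at 4°C.

4. I will resuspend it in 1 mL of lysis buffer containing 1% Triton X-100 and repeat the spin. A rinse in plain buffer and another spin will remove leftover detergent.

5. I will drain the pellet and mix it with 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature. The DTT is needed to break the disulfide links. I will avoid heating, since hot urea can modify proteins and create false charge variants.

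6. I will clarify at 16,000 × g for 45 minutes at 20°C, keep both fractions, and add ampholytes to 0.5% to the supernatant for focusing.

As with any new sample, I will boil the last pellet in 4% SDS with DTT and blot equal proportions of both fractions. Recovery is the supernatant signal divided by the sum of the two signals. I will also blot the 2D gel to confirm that the luciferase has focused.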